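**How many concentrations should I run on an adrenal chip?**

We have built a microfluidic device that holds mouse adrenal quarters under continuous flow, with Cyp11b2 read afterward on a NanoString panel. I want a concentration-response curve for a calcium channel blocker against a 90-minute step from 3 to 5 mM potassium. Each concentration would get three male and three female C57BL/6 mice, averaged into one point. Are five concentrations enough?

**Best answer**

The Cyp11b2 response to that step depends on the donor's sex: expect about twofold in female fragments and no detectable change in male ones. Your averages would mix responders with probable nonresponders, roughly halving the range over which the curve can fall. Neither direct RNA counting nor extra concentrations will restore it. Five is a reasonable start, provided you build the curve with females.

1. Allow about six eight-week-old females per concentration, plus groups for vehicle and for 10 nM tacrolimus, which should eliminate the rise.
2. Give them chow containing under 0.02% potassium overnight. It probably lowers the baseline, though whether you need it is untested.
3. Trim and quarter the glands. Load each mouse's two adrenals into separate channels, one for stimulation and one as its control.
4. Supply carbogen-gassed medium at 37°C. Conventional perifusion uses 0.15 mL/min, so check what suits your chip.
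5. Run 30 minutes at 3 mM K+, followed by 60 minutes with treatment. Keep the treatment flowing while the test channel goes to 5 mM for 90 minutes.
6. Normalize counts to reference genes, take log2(stimulated/control) for each mouse, and plot that against log concentration.

Before committing all those animals, try vehicle alone on the chip and look for about one log2 unit of induction. With that pilot's standard deviation s, you need roughly 16s²/d² mice per group to detect a difference of d log2 units at 80% power. If nothing rises, confirm sex and chow before altering the stimulus.

Support for the male result is slim, and a longer or stronger challenge might work. If you need a male curve, first find a stimulus that induces the gene, with females in neighboring channels as positive controls. Then fit the sexes separately.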